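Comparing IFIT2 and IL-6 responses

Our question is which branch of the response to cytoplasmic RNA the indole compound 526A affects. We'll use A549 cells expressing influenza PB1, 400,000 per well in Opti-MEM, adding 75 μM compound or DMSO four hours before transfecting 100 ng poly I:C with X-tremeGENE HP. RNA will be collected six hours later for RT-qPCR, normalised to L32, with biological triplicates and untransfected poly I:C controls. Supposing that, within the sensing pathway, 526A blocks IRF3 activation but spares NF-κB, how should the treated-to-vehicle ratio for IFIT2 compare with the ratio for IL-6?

Your two readouts depend on the branches quite differently. Transfected poly I:C activates RIG-I and MDA5, which signal through MAVS to both IRF3 and NF-κB. IFIT2 is a direct IRF3 target and is amplified by secreted interferon, whose production also depends heavily on IRF3. Blocking IRF3 therefore removes both of its main inputs at six hours. IL-6 depends mainly on NF-κB, with help from AP-1 and C/EBP, so most of its induction should remain.

One alternative is that 75 μM compound, present before the transfection complexes arrive, reduces delivery of poly I:C. Your untransfected controls wouldn't reveal that. However, both genes respond to the same delivered RNA in the same wells, so poorer delivery would pull both ratios down. To erase the contrast, it would have to be severe enough to leave both genes near baseline, and nothing you describe suggests that. It would become a serious explanation if IL-6 induction also collapsed, whereas preserved IL-6 induction argues that the RNA got in.

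I also considered whether IRF3 or interferon contributes enough to IL-6 to blur the separation. Some contribution is plausible and could lower IL-6 modestly, but it would have to rival the near-complete dependence of IFIT2 to equalise the ratios. That is unlikely at this early time point. PB1 expression is common to both arms, so it shouldn't alter the ordering provided the vehicle cells induce both genes clearly.

Under your supposition, the treated-to-vehicle ratio for IFIT2 should be well below one and clearly lower than the IL-6 ratio, which should stay near one or fall modestly. As a rough guide, a strong block might give 0.1 to 0.3 for IFIT2 and 0.7 to 1 or slightly above for IL-6. That pattern would support preferential inhibition of the IRF3 and interferon branch.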